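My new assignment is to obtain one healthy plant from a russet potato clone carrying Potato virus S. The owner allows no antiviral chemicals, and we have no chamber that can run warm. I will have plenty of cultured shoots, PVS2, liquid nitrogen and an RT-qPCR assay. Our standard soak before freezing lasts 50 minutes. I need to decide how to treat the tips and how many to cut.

Above all, I must run a 135-minute soak alongside our standard one, freeze both groups, and choose between them by virus tests. Choosing by regrowth would favor an ordinary exposure, which I expect to leave virus S in the plants. A very short soak also leaves it.

The long treatment will cost at least 95% of the tips and give something like one clean plant per 60. I therefore need many tips, since a small batch could easily yield nothing. I cannot spare them the nitrogen, because the long soak alone does not clear the virus. Nor will I compromise on 90–120 minutes, which limited evidence suggests also fails.

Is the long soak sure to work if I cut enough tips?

No. That yield rests on very few plants, and some regenerants stay infected. The added stress might kill infected cells near the meristem, or it might just select rare tips that would have been clean anyway. Only testing will tell me what happens in this clone.

I will preculture 1 mm apical tips in sucrose, at 0.3 M for 24 hours and 0.7 M for 16 hours. Each group then gets its PVS2 time at 22°C and an hour on foil in liquid nitrogen. I will thaw in 1.2 M sucrose preheated to 40°C, wait 20 minutes at room temperature, and hold the tips overnight on 0.6 M sucrose. Recovery medium follows, with a week of darkness. I will count organized shoots, run RT-qPCR at three months, and repeat it on negatives after three greenhouse months.

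If our standard time gives clean plants, I will keep it. If only 135 minutes does, I will scale that up generously. If neither does, I will cut more tips or reopen the question of ribavirin or heat pretreatment, both far more productive. I will start with the two-way comparison.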